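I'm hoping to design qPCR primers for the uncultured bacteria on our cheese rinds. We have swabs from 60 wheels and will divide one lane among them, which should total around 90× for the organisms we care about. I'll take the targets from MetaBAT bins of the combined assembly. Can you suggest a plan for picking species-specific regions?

Secure the bins first, because primers on a misplaced contig will track the wrong bacterium. At 1.5× per wheel, noisy coverage can mislead MetaBAT.

Put the lane into about twelve dissimilar wheels, at 7.5× apiece, and calculate depth separately for each. Alternatively, keep all sixty and use MetaGen, whose multinomial model of raw read counts gains from having many samples. Then pick your targets.

Evidence for this penalty is mixed, and recent software may reduce it, so rehearse both options on simulated rind reads and see which misplaces fewer contigs.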